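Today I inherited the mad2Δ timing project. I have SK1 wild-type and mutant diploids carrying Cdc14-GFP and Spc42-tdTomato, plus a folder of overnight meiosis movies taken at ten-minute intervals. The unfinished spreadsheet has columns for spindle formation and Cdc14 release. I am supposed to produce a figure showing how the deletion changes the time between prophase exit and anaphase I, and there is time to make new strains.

Before filling in those columns, I need to ask whether release means anaphase here. It would serve for wild type or mad3Δ. But mad2Δ, like mad1Δ, often lets Cdc14 out before the kinetochores have even split, so I would be crediting the mutant with too much speed.

I therefore need Rec8-GFP strains, with Cdc14 untagged to keep green unambiguous. I will stop the clock at the first steep, lasting drop in bulk Rec8, expecting a pericentromeric residue. Pilot movies of both genotypes will let me choose one cutoff that agrees with poleward separation.

The starting column also bothers me. The mutant is slow getting from prophase exit to metaphase I, and starting at spindle formation could miss that. Spc42 would do for metaphase alone, but I need Mtw1-tdTomato to see kinetochores recluster and then split. My figure will show reclustering to splitting, splitting to Rec8 loss, and the sum.

I cannot convert the old movies by adding a standard correction, because the within-cell offset between Cdc14 and Rec8 is not established.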